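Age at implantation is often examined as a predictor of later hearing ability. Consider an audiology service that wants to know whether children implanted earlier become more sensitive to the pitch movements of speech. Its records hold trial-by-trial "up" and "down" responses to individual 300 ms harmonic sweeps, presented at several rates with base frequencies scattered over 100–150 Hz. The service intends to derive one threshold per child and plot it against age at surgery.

Such thresholds reflect strategy as well as hearing. Listeners judge an isolated sweep partly by its overall height, and scattering the base frequency does not break the habit. Rapid falls reach well above the usual range and attract "up" responses. An apparent age trend could therefore be a trend in reliance on height.

First separate the records by direction. Height is intruding if higher bases help rises and hurt falls, or if falls become less accurate as they steepen.

Where possible, collect odd-one-out data instead. Generate a rise and a fall with identical endpoints, present either as the reference, then present both in random order and ask which differs from it. Bracket each child's transition, expecting thresholds of around 2.5 octaves/s. That guide rests on limited evidence, so adjust it to the child's responses.

Fit Weibull functions of log rate to each direction, using Gaussian priors of 50 ± 10% for the floor and 0 ± 30% for lapses. Define threshold at d′ = z(P_rising) + z(P_falling) = 0.77, where z is the inverse normal function, because stricter criteria approach children's plateaus. Use this low criterion for the old records too if retesting is impossible. List children whose curves never cross as unmeasurable alongside the age plot.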